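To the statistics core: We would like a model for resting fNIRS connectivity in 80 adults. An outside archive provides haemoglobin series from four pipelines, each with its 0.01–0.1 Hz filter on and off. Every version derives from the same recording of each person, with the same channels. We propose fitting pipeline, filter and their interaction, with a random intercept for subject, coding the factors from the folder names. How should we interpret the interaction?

Cap placement would be the usual concern, but it is identical across versions of one recording.

I'd look instead at your factor coding, which comes from what another group called its files. When a nominal treatment was never applied, its two levels are copies. The model then underestimates the average treatment effect and finds that one group responds differently. You could end up announcing that a pipeline is insensitive to filtering when it had simply not been filtered.

Your archive may be fine. However, ABIDE's fMRI release has just this fault, of unknown origin: NIAK's filtered and unfiltered series are identical, whereas three other pipelines are truly band-passed.

Before we interpret anything, please send each subject's maximum absolute on-versus-off difference for every pipeline. Zeros identify duplicates. Send spectra too, which should show cardiac power strongly attenuated wherever the 0.1 Hz cutoff was applied. If a pipeline has duplicates, we'll refit without it and see whether the interaction persists. We'll also apply one filter to all the verified unfiltered series, and report how much of each pipeline gap, in Fisher z, remains once the processing agrees.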